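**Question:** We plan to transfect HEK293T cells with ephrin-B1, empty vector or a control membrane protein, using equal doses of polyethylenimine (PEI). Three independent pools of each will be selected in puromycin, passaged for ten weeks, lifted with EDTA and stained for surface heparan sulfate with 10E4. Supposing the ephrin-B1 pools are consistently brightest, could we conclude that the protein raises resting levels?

**Best answer:** People will ask whether harvesting strips the proteoglycans, but EDTA leaves their core proteins intact.

More interesting is that all your groups receive a treatment that acts on the thing being measured. Equal exposure cancels out only if every group responds equally. PEI draws heparan sulfate proteoglycans into cells, so shortly after transfection the controls are depleted. A protein that limits this loss, probably by slowing uptake, can outshine them without raising resting levels. A transient experiment therefore needs untreated cells and a second reagent shown to leave staining alone.

However, that explanation requires the depletion to persist until you stain. Your cells will have spent ten weeks dividing and replacing their proteoglycans, leaving no PEI-induced loss to protect against. Compare the pools as planned, using background-subtracted median fluorescence, and read a consistent rise over both controls as support for higher resting surface heparan sulfate.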